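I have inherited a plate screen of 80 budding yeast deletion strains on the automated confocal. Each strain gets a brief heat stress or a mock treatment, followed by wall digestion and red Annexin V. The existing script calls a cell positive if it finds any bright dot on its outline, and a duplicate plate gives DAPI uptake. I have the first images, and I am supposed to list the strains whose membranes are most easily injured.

What else would make a dot? Bud scars expose phosphatidylserine in unstressed cells, so this script could be ranking strains by their share of mothers. Subtracting mock wells won't rescue it, because a wounded mother may already be positive.

My images lack a scar marker, so I need new plates with Calcofluor white and complete stacks. I mustn't let the script drop everything that overlaps chitin, since wounds recruit it too. It should drop dots on rings and keep dots on solid chitin spots. I'll divide cells with an off-scar dot by cells scored, log lysed and fully stained cells apart, and compare each strain with its mock. The scar signal rests on little evidence, so I'll check by eye that mock dots favor rings and that heat-induced dots match chitin spots.

I can't trust a dark DAPI well either, as calcium-driven repair seems to outrun the dye at most wounds. Each strain needs four undigested wells with 15 minutes of DAPI: untreated, heated, 20 mM EGTA, and heated with EGTA. If only the last lights up, I'll take that as support for resealing, remembering that EGTA might add fragility.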